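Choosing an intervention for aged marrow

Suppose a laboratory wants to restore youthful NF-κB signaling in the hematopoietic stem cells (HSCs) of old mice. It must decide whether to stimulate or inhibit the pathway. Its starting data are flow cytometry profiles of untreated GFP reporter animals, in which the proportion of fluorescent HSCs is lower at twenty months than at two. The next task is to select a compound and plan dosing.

Such proportions count only cells that both cross the detection threshold and remain HSCs. Aging may add activity too weak to register while driving strongly activated cells to differentiate. These mechanisms remain unproven, but a stimulant could aggravate an already overactive pathway.

Choose the treatment direction from endogenous measurements in fresh cells: phospho-p65 in pooled stem and progenitor cells, and Il6 mRNA, IL-6R and TLR4 in HSCs. Increases favor testing inhibition, and only decreases justify stimulation. Before using fluorescence to follow treatment, verify reporter inducibility and compare replating of positive and negative HSCs at both ages.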